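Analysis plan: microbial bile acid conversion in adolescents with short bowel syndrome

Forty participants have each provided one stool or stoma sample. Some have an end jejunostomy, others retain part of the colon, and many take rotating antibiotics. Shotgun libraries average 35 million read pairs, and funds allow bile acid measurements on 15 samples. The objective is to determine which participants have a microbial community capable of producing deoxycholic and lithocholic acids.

Loss of the colon and repeated antibiotics mean that many participants may have no true producers at all. Their samples can nevertheless yield baiA, baiB, baiCD, baiF and baiH, presumably from other members of the same enzyme families. We will therefore base classification on baiE and give no deciding weight to the sum or concordance of those five.

**References.** The eight Bai proteins will be represented by Clostridium scindens, Eubacterium sp. c-25, Dorea sp. AM58-8 and Oscillospiraceae lineages CAG:103 and UBA11811, alongside decoy homologs. This breadth is what makes a negative interpretable. If sensitivity seems poor, we will add references, since merely reducing stringency could recruit baiE-like sequences from organisms without the full operon.

**Detection.** A gene will initially require two independent fragments, each aligning at 80% identity or better over 30 residues. We will review the complete detection matrix before classifying anyone.

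**Classification.** Positive samples must contain baiE with either baiG or baiI, and we will check that the widespread genes are also present. Samples without any of these three markers will be negative. All remaining patterns will be reported as uncertain after manual alignment review. Binary summaries will follow baiE, because baiG and baiI are divergent or missing in some carriers.

**Sensitivity.** For each library, we will calculate expected fragments as read pairs × carrier abundance × gene length / genome length. An average library gives five for a 500 bp gene, assuming 0.1% abundance and a 3.5 Mb genome, but only 0.5 at 0.01%. Negatives will be reported with this limit.

**Verification.** Evidence for this scheme is slight, so the 15 chemical assays will span all categories and prioritize samples with baiE alone. Substantial deoxycholic and lithocholic acids will support a positive call, whereas deconjugated primary acids will not. These measurements will guide the final thresholds. If nearly everyone is positive, we will investigate nonspecific matching before reporting.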